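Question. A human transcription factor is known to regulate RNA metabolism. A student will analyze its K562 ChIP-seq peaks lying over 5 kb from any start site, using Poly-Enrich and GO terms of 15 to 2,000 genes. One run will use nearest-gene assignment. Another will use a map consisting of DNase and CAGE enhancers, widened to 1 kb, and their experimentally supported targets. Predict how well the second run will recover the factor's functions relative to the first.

Model answer. The methods differ in coverage as well as accuracy. One makes a rough guess for every observation, while the other answers only for cases already investigated. When few cases have been investigated, better answers for those few may not repay the loss of all the others.

Nearest-gene assignment misses targets beyond intervening genes, which particularly obscures RNA metabolism. The second map corrects some of these errors, but gives no gene at all to the many peaks outside linked enhancers. It should therefore show no reliable advantage, and the student might wrongly decide that long-range regulation is unimportant for this factor.

To beat the baseline, the map must combine both rules. Linked peaks should go to their supported targets, and every other distal peak to the nearest start site. The student should also undo the widening, which in practice is much more often harmful than useful. A good map built this way can raise F1 on distal peaks by roughly 0.2, although one factor may differ, so the second run should use unextended enhancers with the nearest-gene fallback.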